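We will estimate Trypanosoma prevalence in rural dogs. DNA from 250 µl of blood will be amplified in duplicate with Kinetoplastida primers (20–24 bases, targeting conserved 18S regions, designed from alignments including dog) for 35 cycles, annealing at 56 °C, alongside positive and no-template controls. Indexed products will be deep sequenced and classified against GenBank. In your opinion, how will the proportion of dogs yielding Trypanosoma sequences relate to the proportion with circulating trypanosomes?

Let's follow the blood from the tube to the sequence table and see where we could gain or lose a positive dog. We start with anticoagulant, haem, lysis salts and wash ethanol, any of which can inhibit polymerase if carried over. EDTA blood and an ordinary purification normally deal with that, although we should avoid heparin. Whole blood retains the parasites, and lysis releases their DNA. The real loss is sampling, since 250 µl can miss a very sparse infection and only part of the extract enters each PCR. Multicopy 18S helps, because a fraction of one genome can supply template. We should therefore catch roughly tens of parasites per millilitre and upwards, while detection becomes erratic at a few per millilitre.

Next we have the primers, which might also amplify bacteria, worms or other protozoa. To change our count, those products would have to be classified as Trypanosoma or crowd it out almost completely. Bacterial ribosomal genes are very different, and Babesia, Hepatozoon or filarial sequences would sort into their own groups, as would free-living kinetoplastids from water or reagents. Dog DNA, much the largest competitor, was considered in the primer design. With deep sequencing, off-target products should cost us reads but few positive dogs.

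Finally, the indexes can misassign a few reads from a strong sample or the positive control. That could matter if we counted single reads, but agreement between duplicates and a threshold informed by the controls should keep it small.

So we should expect the proportion yielding Trypanosoma sequences to track the proportion with circulating trypanosomes reasonably closely, erring low because of very sparse infections. That shortfall will be greater if chronic, low-level infections predominate, but off-target amplification should not inflate the estimate.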